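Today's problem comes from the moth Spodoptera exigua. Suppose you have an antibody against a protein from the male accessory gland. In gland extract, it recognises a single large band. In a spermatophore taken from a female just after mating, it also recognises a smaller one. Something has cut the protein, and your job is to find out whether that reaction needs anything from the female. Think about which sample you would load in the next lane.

Most people would dissect another female sooner and rinse harder. But however fast you work, that spermatophore formed inside her, so either partner could have supplied the enzyme.

You might expect that breaking up the mating would leave you half a spermatophore. In this species, though, a male who has started will finish on his own. So pair virgins in the dark period, give them five minutes of copulation, and gently part them. Watch him in a clean container until the spermatophore is complete, using natural ones as your guide to shape and filling. Pick it off, snap-freeze it after a short, consistent delay, and extract with protease inhibitors. That is your next lane, beside virgin male glands and a natural spermatophore.

Don't count on seeing intact protein. Cleavage can happen in these external spermatophores too, and it points to a protease that the male supplies. This is known for only one protein, so yours needs its own test. Brief coupling might also leave female traces, so include a virgin female tract among your controls.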